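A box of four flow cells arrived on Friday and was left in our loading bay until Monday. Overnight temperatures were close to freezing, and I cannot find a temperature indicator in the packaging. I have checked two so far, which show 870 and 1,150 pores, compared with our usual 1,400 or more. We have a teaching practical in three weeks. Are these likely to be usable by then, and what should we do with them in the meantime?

Yes, the two you have checked will probably be fine for teaching. Counts usually fall only modestly over three weeks in the fridge, and even 500 to 800 pores gives plenty of reads for a practical. Cold alone does no harm, but freezing damages the membranes. Hard freezing tends to destroy most pores, so your counts argue against that, although partial damage is possible.

Check the other two today, and look for leaks or bubbles over the sensor array. Then store all four flat and sealed at 2 to 8°C, in their storage buffer with the ports closed, away from the back wall of the fridge. Do not prime or wash them.

Contact Oxford Nanopore support now with the flow cell IDs, counts and delivery history. The MinION warranty threshold is 800 pores, so these two pass, but 870 is marginal. Report any below 800 immediately and before use, since claims are time limited, although the weekend's storage may affect cover.

Recheck all four about ten days before the practical, leaving time for replacements, and again on the day. Let them reach room temperature first. If any has dropped sharply or is below about 500, keep it for loading practice and order a spare. Give the best cells to the exercise that needs most data, and have a previous run's reads ready as a backup.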